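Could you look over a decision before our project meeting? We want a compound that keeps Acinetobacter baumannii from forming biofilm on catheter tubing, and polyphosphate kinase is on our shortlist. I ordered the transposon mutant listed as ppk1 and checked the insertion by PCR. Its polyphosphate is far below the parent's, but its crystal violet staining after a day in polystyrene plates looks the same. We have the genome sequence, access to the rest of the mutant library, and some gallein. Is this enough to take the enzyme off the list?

Keep it on the list for now. Your mutant shows that one gene supplies much of the polyphosphate, but a copy supplying very little can control the phenotype. A. baumannii has two PPK1s. Losing PPK1B lowers polyphosphate and spares biofilm, whereas losing PPK1A reduces biofilm with little change in polyphosphate. An inhibitor of both could work where your knockout did nothing.

1. Search your genome by protein similarity, since gene names can hide paralogs. Include PPK2, which belongs to another family, and establish which copy your insertion disrupts.

2. Obtain a mutant of each copy, and measure polyphosphate and biofilm separately. Above all, keep mutants with normal polyphosphate. If no single mutant affects biofilm, test a combined mutant for redundancy.

3. Use translucent cells for biofilm, and opaque cells if you add motility. Match passage history across strains, and compare fresh with passaged cultures.

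4. Give the parent and every mutant either vehicle or gallein. It inhibits both PPK1s and PPK2, but verify your stock against each purified enzyme. Run dose-response and growth curves around 100 micromolar, and choose a dose that leaves growth intact.

5. Fit the two-way ANOVA biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further with gallein. Make sure the assay could still detect a further fall. A mutant that responds points to another target, possibly the remaining paralog.

6. Confirm the assignment by complementation or an independent allele. Report it per isoform and endpoint, and reject the family only after covering every copy.

This pattern rests on one strain, its mechanism is unknown, and other labs' results are mixed, so use these comparisons to check that it holds in yours. Activity on catheter tubing will need its own test.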